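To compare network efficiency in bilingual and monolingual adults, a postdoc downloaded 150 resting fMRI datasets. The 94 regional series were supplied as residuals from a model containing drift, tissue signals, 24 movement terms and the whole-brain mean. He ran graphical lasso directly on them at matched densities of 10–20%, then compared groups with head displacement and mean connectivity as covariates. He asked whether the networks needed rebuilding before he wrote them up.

The networks can stand. Trouble arises when sparse graphical lasso graphs, around 5–25% density, are fitted to series that still contain the global signal, even if that signal is included as another node. His inputs are residuals from a model that included the whole-brain mean, so it was already removed before fitting. There is no need to remove it again. He should write up the comparison, report the customary check of efficiency against displacement, and state that the group results describe globally regressed data.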